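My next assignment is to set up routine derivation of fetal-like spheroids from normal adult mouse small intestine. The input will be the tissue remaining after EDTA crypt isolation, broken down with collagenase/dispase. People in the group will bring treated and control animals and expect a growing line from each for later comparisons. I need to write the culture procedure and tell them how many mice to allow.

My instinct is to copy our crypt domes and budget extra mice for failures. That would mean accepting success in roughly one animal out of three, when most of those failures come from the plating. What the digest needs is time to attach to set gel while it is still in liquid. Spreading might wake dormant cells, though I cannot claim that mechanism as known.

My procedure will begin with a firm bed of 150–200 µL Matrigel in each well of a 24-well plate. Washed cells go on in 250 µL EGF/Noggin/R-spondin medium and rest for sixty minutes at 37°C. Next I take off whatever has not stuck and lay down 100–150 µL Matrigel. Once it solidifies, I feed 500 µL of the medium supplemented with 10 µM Y-27632, moving to basal medium two days later. Clear cysts should show around day six, and domes will do from the first passage.

I will provisionally budget for nearly every mouse working. With only one laboratory's evidence behind that expectation, I will first try a few digests side by side in sandwiches and domes.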